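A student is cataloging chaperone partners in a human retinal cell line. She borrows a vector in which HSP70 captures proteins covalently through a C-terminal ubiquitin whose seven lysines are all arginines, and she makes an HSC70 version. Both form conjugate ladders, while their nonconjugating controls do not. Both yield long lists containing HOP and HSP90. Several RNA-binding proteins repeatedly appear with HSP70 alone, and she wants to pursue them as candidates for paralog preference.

**1. When can borrowing such a vector create a false difference between paralogs?**

It can do so when the fused ubiquitin retains lysine 48. Chains formed there probably cause destruction of the bait with its partners, which can empty an HSC70 list while leaving HSP70's intact. Such constructs should all be remade with arginine at that position.

**2. Does she need to remake hers?**

She does not. Position 48 is among the seven substituted lysines, so neither fusion can start those chains. Both baits also carry the same ubiquitin, and the ladders and known partners show that both traps work. She can read her candidates as possible biological differences in the ordinary way.

**3. How should she follow them up?**

She should exclude proteins captured by ubiquitin alone, normalize to recovered bait and divide mean active intensity by mean control intensity. She should then compare those enrichments directly between paralogs, because narrowly missing one list does not establish a preference. Candidates that hold up can go on to testing with a substrate-binding mutant and an independent assay.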